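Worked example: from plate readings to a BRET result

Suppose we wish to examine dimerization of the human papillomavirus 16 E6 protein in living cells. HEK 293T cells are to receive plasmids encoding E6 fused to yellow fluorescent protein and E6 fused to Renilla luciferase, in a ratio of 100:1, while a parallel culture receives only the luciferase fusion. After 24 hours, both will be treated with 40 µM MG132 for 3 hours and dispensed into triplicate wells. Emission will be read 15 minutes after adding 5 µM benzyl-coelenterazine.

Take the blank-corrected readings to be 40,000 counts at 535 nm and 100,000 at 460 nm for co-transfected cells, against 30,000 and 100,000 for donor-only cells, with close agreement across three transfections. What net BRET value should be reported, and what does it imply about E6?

I get ratios of 0.40 for co-transfected cells and 0.30 for donor-only cells. Both share the substrate, timing, MG132 treatment and donor brightness, so luciferase spillover into the 535 nm channel should cancel. Without excitation light, excess YFP adds essentially no signal unless it receives energy from the donor.

What does not cancel is chance proximity, because only one culture contains acceptor, and in large excess. However, transfer requires separations of about 5 nm. For freely diffusing proteins, I roughly estimate that a signal this large would need acceptor concentrations around a hundred micromolar or more, which is unlikely for unstable E6 even after three hours of MG132. YFP's weak tendency to pair with itself would not recruit luciferase either. Local crowding of E6 after proteasome inhibition is harder to exclude, and it limits what I can say about the size of the complex.

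I would report a net BRET of 0.10, or 100 milliBRET units, supporting E6 self-association in living, MG132-treated cells. This is consistent with dimerization, although it does not distinguish dimers from larger assemblies or give the fraction dimerized. A saturating acceptor titration alongside free YFP would strengthen the case for specificity.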